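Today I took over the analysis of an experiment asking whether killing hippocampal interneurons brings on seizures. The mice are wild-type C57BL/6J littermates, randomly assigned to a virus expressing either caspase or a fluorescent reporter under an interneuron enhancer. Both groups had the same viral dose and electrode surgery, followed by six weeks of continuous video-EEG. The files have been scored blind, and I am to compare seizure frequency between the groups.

Do these groups differ in anything besides ablation? They would if I were comparing Vgat-FlpO heterozygotes with noncarriers, since those heterozygotes can seize after injection and implantation alone. I would then need unablated carriers and a baseline EEG before blaming cell loss.

Here every mouse is wild-type, and the virus supplies the targeting. There is no driver allele to travel with treatment, and the randomized reporter group accounts for surgery. I will compare seizure frequency between the groups week by week, with each mouse as one observation.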